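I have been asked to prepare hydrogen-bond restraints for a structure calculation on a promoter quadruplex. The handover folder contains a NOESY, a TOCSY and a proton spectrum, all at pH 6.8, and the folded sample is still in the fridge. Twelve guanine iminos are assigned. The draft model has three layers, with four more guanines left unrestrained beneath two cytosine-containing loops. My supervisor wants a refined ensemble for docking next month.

Everything downstream depends on whether those four guanines are really loose. If cytosines from the two loops pair above them, protonation exchange could wipe out a whole quartet's iminos at pH 6.8. I would then be docking into a frayed end created by my own missing restraints. A colder spectrum would not settle this, since the loop motion may never freeze out.

I will take the existing tube, without reannealing, through pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4 at 25 °C. Where the iminos are fullest, probably below 6, I will divide this conformer's total Hoogsteen imino area by four times its mean one-proton area. Alkaline points can only support the count, because solvent exchange also removes signals.

If I get four, I need a cyclic H1–H8 NOE pattern before restraining the extra layer. I can carry it into the neutral model only if the aromatic fingerprint and conformer ratios survive the titration. There is little precedent for this behavior, so three may still be right. The restraint file waits until I know.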